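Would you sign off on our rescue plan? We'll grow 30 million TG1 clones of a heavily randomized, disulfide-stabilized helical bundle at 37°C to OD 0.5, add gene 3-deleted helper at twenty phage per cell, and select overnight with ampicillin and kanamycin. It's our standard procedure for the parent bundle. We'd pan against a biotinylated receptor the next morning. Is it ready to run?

People usually ask whether enough cells will receive helper, and a twentyfold excess at mid-log and 37°C covers that.

However, the opening that admits the helper is also available to whatever the culture secretes, and you're moving from one tolerated sequence to millions of unknown ones. A procedure can be reliable with the first and fail with the second if deleterious sequences move from cell to cell.

In your flask, those would be bundle variants that sicken TG1, carried in through its F pili. Nobody has proved this route, but superinfected libraries can yield several logs less than their parent. You might spend the morning panning a small fraction of your diversity.

Do a small rescue of the library first, and proceed if its titer is good. Otherwise, make the phage in F-negative cells with the helper already resident. Prepare electrocompetent DH5alpha containing helper DNA, and introduce your purified plasmid pool to obtain 90 million transformants. Grow at 32°C overnight with 50 µg/mL ampicillin and 70 µg/mL kanamycin. At the expected yield, 1.5 mL supplies 500 to 5,000 copies per clone. Continue to clone, titer and recover in TG1, but repeat the electroporation for every round of production.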